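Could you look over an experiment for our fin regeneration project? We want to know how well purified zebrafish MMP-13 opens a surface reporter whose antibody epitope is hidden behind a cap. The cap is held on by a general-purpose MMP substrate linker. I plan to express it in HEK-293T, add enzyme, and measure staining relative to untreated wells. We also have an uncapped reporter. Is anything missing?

Your untreated wells may already be digested. HEK-293T supplies human MMP-2, -11, -15, -16 and -17, and a general-purpose linker can be cut almost to completion during expression. Your fish enzyme would then look weak because little substrate remains.

The most useful change is to obtain cells with all five genes knocked out and every locus sequenced. Make sure they display uncapped reporter as well as the parental line does. Transfect at about 70% confluence, move to Opti-MEM at 24 hours, and assay at 48 hours.

While waiting for them, you can pilot with marimastat from transfection onward. Take the lowest nontoxic dose at which background levels off, and wash it away just before a brief digestion. Treat that as partial protection, since inhibitor alone leaves some reporter open.

Experience varies between labs, and the supporting data are limited, so include a reporter with a length-matched 3C protease linker in both cell lines. Normalize staining to expression and calculate (undigested − mock)/(uncapped − mock). You can trust the baseline when both linkers give similarly low values.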